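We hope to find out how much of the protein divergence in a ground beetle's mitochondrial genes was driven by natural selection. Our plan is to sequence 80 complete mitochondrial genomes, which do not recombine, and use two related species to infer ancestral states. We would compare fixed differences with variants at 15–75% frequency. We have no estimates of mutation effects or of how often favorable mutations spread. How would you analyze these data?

Run the McDonald–Kreitman calculation twice, once with derived frequencies of 15–75% and once with everything unfixed at 15% or more. Use kA − kS × R, with R = PA/(PS + 1), where k means substitutions, P variants, A amino-acid-changing and S synonymous. Bootstrap whole genomes.

In linked-gene simulations rich in weakly harmful mutations, frequent sweeps fix harmful hitchhikers, which the narrow window credits as adaptive. If your beetles share those conditions, your planned figure will be inflated.

If the estimates disagree, classify variants as low (below 15%), medium (15–75%) or high (above 75%). Multiply the number found in exactly i genomes by i, and average within classes, including zeros, to obtain W. Then bootstrap D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all variants).

Try asymptotic extrapolation if D2 is strongly negative and D3 small or negative. Failing that, try widening if D1 is clearly positive. With D1 near zero, D2 negative and D3 large, try 15–75%.

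The scientist asks, "Can we count on the wider window being right for beetles?"

No. The evidence for it and for these diagnostics comes from simulations. There, rare sweeps combined with strong purging of harmful mutations and linked variation tend to make both estimates low, and widening can worsen that. Report both, and if your conclusion depends on the choice, simulate your beetles and adopt the window that best recovers the true count.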